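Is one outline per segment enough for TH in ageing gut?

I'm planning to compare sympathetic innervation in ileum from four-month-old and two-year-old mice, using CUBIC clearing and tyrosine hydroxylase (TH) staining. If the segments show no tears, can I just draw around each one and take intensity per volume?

Check the wall first. In iDISCO-cleared newborn mouse ileum, seemingly untorn pieces can be missing outer muscle and myenteric plexus, and arriving axon bundles are intensely bright. That is visual evidence only, and whether it extends to adults or CUBIC is unsettled, so inspect yours.

Make a 3D autofluorescence surface of every segment and search for exposed submucosal plexus. Follow the muscle through orthogonal slices at suspect spots, and exclude those where it breaks off. Then report TH per volume wherever both plexuses are whole, with bundles, mucosa and contents masked out.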